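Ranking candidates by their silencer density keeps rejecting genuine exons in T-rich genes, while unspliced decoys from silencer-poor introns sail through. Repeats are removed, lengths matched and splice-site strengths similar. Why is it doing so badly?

Your score is most likely measuring regional base composition. Many silencer motifs are T-rich, so they turn up by chance throughout a T-rich gene, exons included. A real exon there can have far fewer silencers than its own introns and still have more than a decoy from a silencer-poor gene. Most decoys simply resemble their surroundings. Pooling the candidates buries that local contrast, and matching lengths and splice sites does nothing to restore it.

To check, plot each candidate's silencer density against that of its flanking introns, coloured by class. If I'm right, both classes will climb with the background, with real exons sitting lower. Also compare how often a real exon beats a decoy from its own gene versus one from another gene. Much better performance within genes points to a shifting baseline.

I'd then rank by depletion relative to the neighbourhood. Trim 3 bases from each end of the candidate and take 100 bases of intron on each side, skipping the 20 before the acceptor and the 6 after the donor, and excluding other exons and repeats. Leaving out the polypyrimidine tract matters because it would inflate your background. Find the fraction of positions covered by silencers in the candidate (De) and pooled flanks (Di), counting each position once. Score (De − Di)/max(De, Di), or zero if both are zero, with lower values being more exon-like. For human internal exons, start with a cutoff near −0.22 and tune it by cross-validation. Treat decoys identically, and widen the window if little sequence survives filtering.

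For very short candidates, calculate an expected count from the flank density and try log((observed + 1)/(expected + 1)), as the pseudocount steadies them. Where flanks are too short, compare each candidate with a few hundred shuffles of itself that preserve dinucleotide frequencies. This also tells you whether the motifs add anything beyond composition, though it can remove some real signal. Scoring T-rich and G-rich silencers separately may help as well, since their backgrounds differ.

Evaluate on held-out genes, split by T content, to see whether the bias has gone. If it has but separation remains modest, add enhancer density with the same correction, or use SpliceAI if you mainly need accurate calls. Silencers alone are only a partial predictor, and young or rarely included exons stand out less, so a weak score doesn't rule out splicing.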